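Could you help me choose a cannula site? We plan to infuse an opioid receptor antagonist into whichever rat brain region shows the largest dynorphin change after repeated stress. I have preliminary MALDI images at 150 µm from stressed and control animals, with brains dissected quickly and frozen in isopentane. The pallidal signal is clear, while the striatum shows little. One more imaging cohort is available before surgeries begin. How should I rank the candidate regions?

A peptide image records what was present in life, minus what peptidases removed afterward. These enzymes work until the brain freezes and probably resume when sections are thaw-mounted. Losses differ among regions, so your weak striatal signal could send the cannula to the wrong place. Base the ranking on the new cohort, and inactivate the enzymes with heat before freezing. Expect severalfold more signal for many intact peptides.

1. Bring a conductive heat stabilizer to 95 °C before decapitating any animal.
2. Put the whole, unfrozen brain in its holder, evacuate the holder for thermal contact, and choose the structure-preserving program for fresh tissue.
3. Begin heating within one minute of decapitation, with the same delay for every rat. This matters more than any later calculation.
4. Let the cycle finish so that the core is heated, following the instrument's setting for the thickness.
5. Freeze the brain and keep it at −80 °C.
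6. Image matched sections and apply root-mean-square normalization. Mild flattening, drying and small voids are tolerable at 150 µm, but test the morphology before going much finer.
7. Average the intact peptide signal per region in each rat, then rank regions by the stress effect, taking its uncertainty into account.

The evidence for the size of the benefit is limited, and it varies by peptide and region, so first process a few pilot brains each way. In every candidate region, divide the intensity of dynorphin A(2–8) by that of dynorphin A(1–8). Heating should lower the ratio, with the parent rising and the fragment falling. If both rise together, you may only have gained sensitivity.

If you cannot obtain a stabilizer, frozen brains will still map abundant peptides. Report the ratios alongside those maps, and do not reject a site because its signal is missing.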